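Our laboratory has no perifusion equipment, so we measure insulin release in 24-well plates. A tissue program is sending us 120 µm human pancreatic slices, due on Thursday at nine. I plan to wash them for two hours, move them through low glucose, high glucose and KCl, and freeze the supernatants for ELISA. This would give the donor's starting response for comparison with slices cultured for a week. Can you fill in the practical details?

Plate data arise as insulin accumulates in a fixed volume of buffer, first at low glucose and then at high. The ratio reflects the condition of the beta cells at that moment, just as perifusion does. Cutting, and probably transport, leaves those cells temporarily less responsive, and a two-hour wash is unlikely to revive them. A Thursday assay could therefore hide a real decline over the week. Take your starting measurement on Friday.

1. On delivery, distribute the slices among collagen- and fibronectin-coated 35 mm dishes with oxygen-permeable perfluorocarbon floors. Allow three slices at most and 1 mL of medium each. Leaving them deep in plastic wells risks hypoxia.
2. A suitable medium is BrainPhys containing 5.5 mM glucose in total, 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. Protect against self-digestion with aprotinin and chymostatin at 10 µg/mL each, plus soybean trypsin inhibitor at 100 µg/mL.
3. Culture for about 24 hours, timed from arrival, at 30 °C under humid conditions and atmospheric oxygen. Feed every 8–12 hours.
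4. On Friday, rock the slices for 60–90 minutes in Krebs buffer with 3 mM glucose at 37 °C, and rinse thoroughly.
5. Incubate them successively in 3 mM glucose, 16.7 mM glucose, 3 mM glucose and 30 mM KCl. Use equal volumes and times, such as 30 minutes each, and save every supernatant.
6. Divide high-glucose insulin by insulin from the first low-glucose well. Confirm that KCl evokes release, and read the actual concentrations, since leaking cells inflate the denominator.
7. Assay the week-old slices identically and compare them with this same donor's Friday result.

The case for waiting comes from a small amount of perifusion work, and its extension to shipped tissue is an inference. You can test it by assaying a few matched slices on Thursday, but no multiplier will convert arrival-day values into rested ones.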